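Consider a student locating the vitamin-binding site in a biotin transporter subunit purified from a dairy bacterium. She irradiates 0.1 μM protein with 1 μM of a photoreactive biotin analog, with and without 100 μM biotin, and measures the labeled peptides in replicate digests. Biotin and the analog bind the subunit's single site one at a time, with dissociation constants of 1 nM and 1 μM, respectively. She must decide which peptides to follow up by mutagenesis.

She should keep the peptides that biotin protects. That rule becomes unreliable with weak, hydrophobic ligands, where a tighter probe or a shared pocket can preserve real labeling despite a 100-fold excess. Unprotected sites then stay unresolved, pending probe titration and structural or functional evidence. Biotin, however, excludes this probe and binds a thousand times more tightly. Its concentration is 100,000 times its dissociation constant, so labeling from its site should virtually vanish. She can set persistent adducts aside and seek the pocket within one or two helical turns of the protected residues.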